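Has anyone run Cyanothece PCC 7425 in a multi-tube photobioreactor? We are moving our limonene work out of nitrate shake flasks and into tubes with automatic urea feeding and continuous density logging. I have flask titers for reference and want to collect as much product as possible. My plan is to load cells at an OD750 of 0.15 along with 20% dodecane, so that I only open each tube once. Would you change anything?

The limonene in your overlay accumulates from cells growing throughout the run, so early growth strongly affects the total. Dodecane is nearly harmless to this strain on nitrate but inhibits dilute urea cultures, costing more product than early capture saves. Open the tubes again and add it at about 72 hours. That timing has limited support, so run immediate, delayed and solvent-free tubes in triplicate. Judge inhibition against the solvent-free tubes, keep the schedule that recovers the most limonene per culture volume, and recheck whenever you change media.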